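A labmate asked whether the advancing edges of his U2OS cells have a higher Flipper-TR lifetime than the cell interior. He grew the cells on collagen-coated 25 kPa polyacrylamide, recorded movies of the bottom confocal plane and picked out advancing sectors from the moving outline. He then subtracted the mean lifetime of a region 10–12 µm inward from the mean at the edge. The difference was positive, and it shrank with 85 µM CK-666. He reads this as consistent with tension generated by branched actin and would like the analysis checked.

His analysis is suitable, and he can proceed with it. Edge-minus-interior values become misleading on glass or PDMS, where attached membrane has a lifetime some 0.25 ns below that of free membrane. On those surfaces, the upturned membrane at the outline creates a narrow band of long lifetime whatever actin is doing, and that band has to be excluded or subtracted.

These cells are on 25 kPa polyacrylamide. The difference between upper and lower membranes is not evident on such gels from 0.1 to 50 kPa, although the stiffer ones still support gradients along the bottom of the cell. He therefore has no reason to trim away his edge pixels or subtract an adhesion baseline.

His reference region is far enough inward, and the response to Arp2/3 inhibition supports his interpretation. He should average sectors within each cell, compare treated and untreated cells across independent preparations, and report the edge-minus-interior difference as planned. The result belongs in nanoseconds, because lipid composition also affects the probe and tension units would require a U2OS calibration.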